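Co-culture with Agrobacterium is meant to move new genes into plant tissue, and two or three days usually suffice. Impatiens bud clusters yield almost nothing in that time, although they transform well after six days. The reason is unknown. More generally, a waiting period established on prompt material can make slower material appear unresponsive.

Consider a case from insect neurobiology.

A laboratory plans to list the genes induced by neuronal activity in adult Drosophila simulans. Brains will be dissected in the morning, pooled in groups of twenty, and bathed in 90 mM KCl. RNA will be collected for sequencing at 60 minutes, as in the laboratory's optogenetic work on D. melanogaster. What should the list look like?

The interval has been carried over to a new stimulus and a new species. If either slows the response, genes that are still rising will be scored as uninduced. The hour is thus the counterpart of the three-day co-culture, and the list may well be short and misleading, although no mechanism is known to link the cases.

In dissected D. melanogaster brains, KCl induces activity genes more slowly than optogenetic or thermogenetic firing, for unknown reasons. At an hour, the markers hr38 and sr are weak and most hits are stress genes, so harvest should be at about 90 minutes. For D. simulans this remains a suspicion. Test it by comparing 60, 90 and 120 minutes, with time-matched saline and freshly dissected controls. Adopt the earliest time at which the markers clearly exceed controls and stress genes no longer dominate.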